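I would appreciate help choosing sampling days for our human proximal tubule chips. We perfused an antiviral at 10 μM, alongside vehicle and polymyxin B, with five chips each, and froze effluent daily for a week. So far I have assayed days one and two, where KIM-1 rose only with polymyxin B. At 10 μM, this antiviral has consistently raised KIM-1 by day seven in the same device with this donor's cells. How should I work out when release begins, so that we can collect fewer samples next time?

Your antiviral already raises KIM-1 at this concentration, in this device and with this donor. That makes the marker suitable for the time course you want. Flat readings are misleading when an uncharacterized compound is declared harmless because polymyxin B worked, since some compounds kill tubule cells without increasing release. Such a claim needs viability counts and exposure measurements. You are timing an established response, so the usual analysis will do.

1. Thaw the remaining effluents and handle them all alike. Run duplicate ELISA wells with a standard curve on each plate, spreading the treatment groups across plates. Include a few of the early samples to check agreement with your first run.

2. Dilute and repeat anything above the standard range, then correct for dilution. Flag values below the quantification limit and treat them consistently across groups.

3. Calculate the release rate as concentration × collected volume / collection time. This keeps differences in flow from looking like changes in release.

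4. Average the duplicate wells to give one value per chip per day. You have five replicates in each group, however many wells you run.

5. Plot each chip's trajectory and compare the antiviral with vehicle on matching days. Use a repeated-measures model, with log transformation if the scatter grows with the signal, and allow for testing several days.

6. Define onset before reading the remaining plates. A reasonable rule is the first collection that is significantly above vehicle, provided that later ones remain elevated. Report it as an interval, since each sample pools a day of flow.

7. Confirm that the familiar rise appears by day seven. For future runs, keep a baseline sample, collections on either side of onset, and the final day.

You can read your two flat days as showing that release had not yet increased. Go ahead with the frozen samples and set the schedule from that curve.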